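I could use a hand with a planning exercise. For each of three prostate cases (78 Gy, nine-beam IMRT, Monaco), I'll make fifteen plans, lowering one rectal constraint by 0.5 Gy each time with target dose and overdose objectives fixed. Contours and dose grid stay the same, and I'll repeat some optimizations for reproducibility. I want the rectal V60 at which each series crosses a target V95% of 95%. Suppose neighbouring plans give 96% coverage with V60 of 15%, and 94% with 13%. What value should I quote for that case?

Your 95% threshold lies halfway between the two plans, so linear interpolation gives 13 + (95 − 94)/(96 − 94) × (15 − 13) = 14%. Curvature or optimizer and Monte Carlo noise could move that, but across such a narrow bracket the shift is probably a few tenths of a percentage point. Your repeat optimizations will show the scatter, and the fixed contours and grid keep volume sampling consistent.

The dose removed from the rectum could reappear elsewhere, as a target hot spot or extra bladder dose, and V95% does not show how cold the uncovered region becomes. However, your target and overdose objectives are fixed and these plans are only one 0.5 Gy step apart, so a large hidden change is unlikely. Even a modest one would bear on clinical acceptability without altering where this series crosses your threshold. A glance at median dose and D2% is enough to describe it.

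Quote a rectal V60 of about 14% at a target V95% of 95%, noting that it is interpolated between plans giving 13% and 15%. Use the same interpolation on the final calculated doses for the other two cases.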